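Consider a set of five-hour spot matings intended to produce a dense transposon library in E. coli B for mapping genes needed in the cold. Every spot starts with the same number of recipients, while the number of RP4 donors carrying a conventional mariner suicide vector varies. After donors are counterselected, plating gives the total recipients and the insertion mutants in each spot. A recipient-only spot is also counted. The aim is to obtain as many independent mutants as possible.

Let N be the recipient-only count, S the relative survival, and f the edited fraction of survivors. Total recipients equal NS, so mutant yield is Y = NSf. Maximising f alone ignores S. Extra donors may raise f, but without entry exclusion they also mate repeatedly with each recipient, lowering S and potentially Y. Preserving S therefore calls for exclusion in cells that have received DNA, so express RP4 trbK from within the delivered transposon. Measure S and Y with and without it at 1:1 and 10:1, and adopt the combination with the largest Y.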